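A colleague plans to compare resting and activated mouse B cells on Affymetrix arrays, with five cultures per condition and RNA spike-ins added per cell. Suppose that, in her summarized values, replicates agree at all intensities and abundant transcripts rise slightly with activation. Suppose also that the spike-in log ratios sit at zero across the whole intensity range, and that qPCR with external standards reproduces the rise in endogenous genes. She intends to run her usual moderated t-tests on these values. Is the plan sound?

An array value combines the amount of a transcript with the way that array responds at that intensity. A trend confined to bright probe sets can therefore come from the cells or from the measurement.

The measurement becomes a problem when arrays differ in their response curves. Plots of log ratio against average intensity then bend, often even between replicates, and tests yield both missed and false hits. The usual remedy is to fit a lowess curve for each array on a shared rank-invariant gene set and subtract it.

Her external standards settle the matter. The spike-ins pass through the same labeling, hybridization and scanning as the cellular RNA, so a distorted response would bend their ratios too, yet they stay level. The qPCR finds the same rise without using an array at all. Under these suppositions, abundant transcripts really do increase, and subtracting a fitted curve would erase part of the activation response.

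She should run the moderated t-tests as planned and report the rise as a biological result.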